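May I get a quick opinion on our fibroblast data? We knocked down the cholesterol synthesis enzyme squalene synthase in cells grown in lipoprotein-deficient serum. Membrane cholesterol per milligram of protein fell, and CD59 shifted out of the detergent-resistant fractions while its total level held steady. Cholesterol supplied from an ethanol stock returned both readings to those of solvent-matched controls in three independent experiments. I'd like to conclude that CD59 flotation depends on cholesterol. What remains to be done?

Go ahead with that conclusion, and plot buoyant CD59 divided by total CD59 beside the cholesterol values for each experiment.

A rescue is harder to interpret after methyl-β-cyclodextrin, which can pull out phosphatidylcholine and sphingolipids whose absence added cholesterol may cover. Evidence for that is mixed, so check those classes if you ever adopt the reagent. Your cells never encountered it. You lowered cholesterol through its synthesis, confirmed the decrease, and restored both cholesterol and flotation to baseline. The ordinary interpretation is supported without controls for cyclodextrin extraction.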